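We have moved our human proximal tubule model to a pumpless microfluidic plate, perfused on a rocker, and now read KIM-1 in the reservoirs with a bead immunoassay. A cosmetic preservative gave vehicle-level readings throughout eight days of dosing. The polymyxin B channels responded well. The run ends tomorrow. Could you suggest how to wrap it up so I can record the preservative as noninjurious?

Use tomorrow to count dead cells. On any platform, KIM-1 depends on expression and shedding, so a preservative could kill without raising it while polymyxin B still does. Stain all dose and control channels with calcein AM, ethidium homodimer-1 and Hoechst 33342. Image at least three random regions each, and compute percent viability per tubule as 100 × (nuclei − dead cells) / nuclei. Confirm delivery by LC–MS/MS of preservative and metabolites in dosing medium, spent medium and lysates. Record no detectable injury only if demonstrably exposed tubules survive as well as vehicle controls.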